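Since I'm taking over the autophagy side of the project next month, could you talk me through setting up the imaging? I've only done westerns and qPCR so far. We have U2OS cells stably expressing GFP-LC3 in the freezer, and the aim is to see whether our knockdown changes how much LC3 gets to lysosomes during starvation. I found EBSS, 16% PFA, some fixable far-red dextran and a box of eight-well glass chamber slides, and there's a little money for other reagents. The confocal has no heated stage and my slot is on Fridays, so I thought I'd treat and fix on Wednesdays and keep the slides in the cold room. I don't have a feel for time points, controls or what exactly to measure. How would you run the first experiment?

I'd compare control and knockdown cells with and without lysosomal protease inhibitors. GFP-LC3 is quenched and degraded in lysosomes, so successful delivery can look like absence, and the inhibitors only address degradation.

- On Monday, seed about 15,000 cells per well, timing knockdown to peak on Wednesday.
- On Tuesday, load 0.1 mg/ml dextran overnight. Wash and chase for three hours on Wednesday to mark lysosomes.
- Give each cell population full medium or EBSS (after three rinses) for two hours, with or without E-64d and pepstatin A. Use 10 µg/ml each, starting during the chase. That fills eight wells.
- Fix in 4% PFA in PBS for 15 minutes, wash, and refrigerate in PBS in the dark. Friday is fine.
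- Before imaging, permeabilise with 0.25 mg/ml saponin in neutral PBS for 20 minutes at room temperature. Lysosomal GFP can stay dark despite fixation and storage in PBS, possibly from residual acidity. Fixable dextran should stay put, but check both signals against a detergent-free duplicate slide the first time.
- Image about 30 cells per well at 63x with identical settings, choosing fields in the dextran channel.

Measure LC3 puncta per cell and the fraction of dextran spots containing GFP. The increase with inhibitors estimates delivery, which you should compare across three independent experiments. Few puncta suggest impaired formation, while many outside lysosomes suggest impaired fusion.

Run your familiar western for LC3-II and p62 alongside, with and without 100 nM bafilomycin. That drug suits flux measurements, but can block the fusion you're imaging. If overlap is ambiguous, move to mCherry-GFP-LC3, whose red signal survives in lysosomes.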